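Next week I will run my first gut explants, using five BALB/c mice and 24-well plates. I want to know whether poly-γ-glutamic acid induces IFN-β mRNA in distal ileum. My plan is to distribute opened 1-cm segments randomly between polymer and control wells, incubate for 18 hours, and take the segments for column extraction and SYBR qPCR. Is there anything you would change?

Make a second RNA sample from whatever is floating in each well. Cultured ileum can release its villi, and at your endpoint the IFN-β increase appears in that released material. The remaining segment shows no clear induction. If the responsive cells ride off inside the villi, as seems likely, even a perfect extraction of the segment cannot recover their RNA.

Rinse tissue and well gently with cold PBS, add the rinses to the medium, and spin for 5 minutes at 500 × g and 4 °C. Keep those settings if the microscope shows that they sediment the villi. Put the pellet into lysis buffer without delay, and grind the segment separately. Compare pellet RNA yield and quality between groups for signs of unequal shedding or survival.

Also restrict your randomization to pairs from one mouse that both have, or both lack, a Peyer's patch. Villi from patch-bearing segments respond more strongly.

Within each fraction and segment type, calculate 2^−(treated ΔCq − control ΔCq), where ΔCq is IFN-β Cq minus reference Cq. Order enough columns for two per well.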